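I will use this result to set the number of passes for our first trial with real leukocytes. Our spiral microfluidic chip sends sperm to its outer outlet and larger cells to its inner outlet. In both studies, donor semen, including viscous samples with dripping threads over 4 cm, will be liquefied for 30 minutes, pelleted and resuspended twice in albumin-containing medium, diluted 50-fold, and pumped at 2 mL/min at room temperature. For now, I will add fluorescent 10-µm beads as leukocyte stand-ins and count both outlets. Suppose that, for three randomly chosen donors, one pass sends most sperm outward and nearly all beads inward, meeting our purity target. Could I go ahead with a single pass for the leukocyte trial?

The viscous samples are the natural first worry, because a spiral sorts by balancing inertial lift against drag from its secondary flow, and an elastic fluid can shift where particles settle. But the threads come from seminal plasma. If each wash leaves even a tenth of the liquid behind, two washes and a 50-fold dilution leave about one part in 5,000. Every sample should then flow essentially like medium, with the same pump rate and temperature in both studies.

Next we should consider whether beads could go inward when leukocytes would not. Beads are rigid and uniform, while cells deform and vary. Lift grows roughly with the fourth power of diameter and drag with the first, so focusing depends on about the cube of size. Seminal leukocytes are mostly granulocytes, around 9 to 12 µm in suspension, and larger macrophages, which puts our beads toward the demanding end of that range. A 7-µm lymphocyte would focus only about a third as strongly, but lymphocytes are a small minority. Deformability may nudge the stream, though it is unlikely to erase the contrast with a sperm head measuring about 3 by 5 µm.

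Real cells could also crowd one another or cling to sperm. Yet even ten million leukocytes per milliliter becomes 200,000 after dilution, about a hundredth of a percent by volume, far too little to disturb focusing. Any surviving clumps would be large and tend to go inward, costing a few sperm without spoiling purity.

Could the outer fraction look clean merely because beads stuck in the chip? We are counting both outlets, so we would see them actually arriving on the inner side, and albumin and brisk flow both discourage adhesion.

Yes, we can go ahead with a single pass. Three donors meeting the target under matching conditions make us reasonably confident that it is the right setting for a first leukocyte trial.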